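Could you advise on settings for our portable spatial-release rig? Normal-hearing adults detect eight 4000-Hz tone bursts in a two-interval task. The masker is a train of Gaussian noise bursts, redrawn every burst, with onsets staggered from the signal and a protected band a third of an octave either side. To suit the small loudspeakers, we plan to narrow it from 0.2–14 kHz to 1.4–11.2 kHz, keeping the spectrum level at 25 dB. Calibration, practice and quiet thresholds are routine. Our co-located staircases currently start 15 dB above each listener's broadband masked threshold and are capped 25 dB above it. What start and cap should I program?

Your existing settings will carry over if narrowing the masker leaves the co-located threshold within a few decibels of its present value. The protected band runs from about 3.2 to 5.0 kHz, and the auditory filter at 4 kHz is roughly 460 Hz wide. Energetic masking therefore comes mainly from noise near the notch edges leaking through the filter skirts. Those edges and their spectrum level are unchanged, while everything you remove lies about an octave and a half or more from the signal. The overall level falls only from about 66 to 64 dB SPL, too little to alter filter shape or upward spread appreciably.

The masker can also confuse the listener, and trimming it would matter if that were a large part of its effect. With sparse random tones, changing the frequency range can change how many target-like components fall near the signal. Your bursts are dense Gaussian noise, however, so each fresh draw sounds much like the last and quite unlike a tone. The staggered onsets make them easier still to tell apart. Any forward masking between bursts will again be governed by the retained frequencies.

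Low frequencies also help to locate the masker, and cutting below 1.4 kHz removes most of the usable fine-structure timing cue. That could slightly affect the separated condition, but it offers no advantage when signal and masker share a position, so it has no bearing on these staircases. Finally, small loudspeakers can put distortion into a notch. At this modest level that is unlikely to be significant, and relieving them of the bass should reduce it.

Program the same values you use now, starting 15 dB above each listener's broadband masked threshold and capping at 25 dB above it. I am confident that the new thresholds will fall within about 2 or 3 dB of the old ones, which leaves the first trials clearly audible and ample room for early mistakes.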